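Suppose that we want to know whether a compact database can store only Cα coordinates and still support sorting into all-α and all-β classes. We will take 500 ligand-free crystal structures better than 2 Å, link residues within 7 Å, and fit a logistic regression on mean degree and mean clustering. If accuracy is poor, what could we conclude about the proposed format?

Notice that the test puts a distance threshold between the stored data and the verdict. Whenever data are filtered before being summarised, a failure may belong to the filter. One that admits too much makes distinct structures resemble each other, even though the original data still hold the difference.

In this case the stored data are the coordinates, and the filter is the 7 Å rule. It probably creates triangles in sheets as well as helices, masking the contrast between them. Poor accuracy is therefore expected, and would understate what the format supports. We might store every atom needlessly, or replace measures that were sufficient.

We could conclude only that these averages perform poorly at 7 Å. The same coordinates and averages separate the classes near 5.5 Å, within a narrow window that has closed by 5.0 Å. A fair test covers 5.0 to 8.5 Å, with fine spacing from 5 to 6 Å and sequence neighbours included. Refit at every cutoff, pick the best on training proteins, and judge the format by each class's accuracy on unseen families.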